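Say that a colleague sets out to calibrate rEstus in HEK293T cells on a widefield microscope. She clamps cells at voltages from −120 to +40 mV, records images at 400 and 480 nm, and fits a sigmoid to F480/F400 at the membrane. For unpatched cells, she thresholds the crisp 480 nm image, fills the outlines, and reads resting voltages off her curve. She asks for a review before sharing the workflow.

The filled outlines need replacing. However crisp a cell looks at 480 nm, excitation at 400 nm reveals bright spots inside it. Counting these enlarges the denominator, and her membrane curve translates the lower ratio into too positive a voltage.

She should follow the periphery in both channels, rejecting any stretch that overlaps a spot or lacks clear membrane signal. She should then measure exactly those pixels at each wavelength, subtract each channel's own background, and divide. Once patched and unpatched cells are both processed this way, she can refit the curve and share the workflow.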